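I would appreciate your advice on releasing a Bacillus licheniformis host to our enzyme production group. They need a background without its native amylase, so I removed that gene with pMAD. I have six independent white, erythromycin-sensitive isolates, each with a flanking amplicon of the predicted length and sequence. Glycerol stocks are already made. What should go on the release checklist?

Mark the stocks as provisional until you have shown that the amylase sequence is absent throughout the genome. Your present results would look identical if a copy had settled elsewhere during construction, and an active copy could put amylase into your colleagues' product. Displaced copies have been briefly noted in B. subtilis, without proof of expression. Whether your species does the same is uncertain, so test it directly.

1. Design a primer pair wholly within the deleted DNA, clear of the arms, leftover coding ends and sequence shared with related genes.
2. Run it on colony-purified isolates, alongside the parent and a reaction without template. Only the parent should amplify.
3. Amplify an unrelated chromosomal gene from the same extracts. Without that band, an empty lane tells you nothing.
4. If an isolate gives the internal product, streak it out and extract again to exclude mixed growth or contamination. Reject it if the product returns.
5. Confirm vector loss by backbone PCR, and make sure your flanking primers sat outside the arms.

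Release isolates that pass everything. Record the internal amplicon's coordinates, because the test excludes only that segment.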